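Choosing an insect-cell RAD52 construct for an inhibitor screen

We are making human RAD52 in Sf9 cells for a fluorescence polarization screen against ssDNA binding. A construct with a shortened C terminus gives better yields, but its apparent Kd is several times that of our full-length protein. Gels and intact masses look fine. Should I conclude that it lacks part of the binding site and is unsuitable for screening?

That conclusion is premature. Insect cells, like bacteria, can yield RAD52 as a blend of open and closed rings with identical subunits. Shortening the C terminus can tip the blend toward closed rings, whose affinity may be only about a tenth as high.

For independent forms and trace probe, 1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed), where f is the open fraction. Lowering f could explain your whole difference with the binding site intact.

The blend does not turn up in every laboratory, so establish what yours contains. Load each construct on Resource S in 25 mM HEPES pH 7.0 plus reductant and apply a 0.2–0.6 M NaCl gradient. Verify by electron microscopy that the earlier peak is open and the later one closed. If both appear, fit two Gaussians and calculate f = A₁σ₁/(A₁σ₁ + A₂σ₂) from their heights A and widths σ.

The deciding experiment is to titrate the two open pools at the same ring concentrations. Matching affinities would argue against a missing binding site. Whichever construct you screen, rerun a stored aliquot to see whether its composition holds.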